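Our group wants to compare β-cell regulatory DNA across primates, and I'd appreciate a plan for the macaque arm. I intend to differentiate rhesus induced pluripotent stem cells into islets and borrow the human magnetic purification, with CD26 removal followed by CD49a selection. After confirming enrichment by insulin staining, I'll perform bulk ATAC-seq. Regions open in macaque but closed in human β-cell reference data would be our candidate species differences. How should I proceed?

What stands out is that you will pool chromatin from every selected cell while identifying only those that make insulin. An open region from any other cell type could then pass for a macaque-specific β-cell enhancer.

The cell to look for is the δ cell. In one human embryonic stem cell line and differentiation protocol, this purification can yield a fraction in which around a sixth of cells make somatostatin and no insulin. Results are not uniform across labs, and that finding doesn't tell us how rhesus cells behave, so test yours. Adding glucagon or SLC18A1 to the insulin stain would not identify them.

1. Obtain insulin and somatostatin antibodies that work in macaque tissue.
2. Apply both, with a nuclear counterstain, to the starting suspension and to the CD49a-selected cells. Omit the primaries from a parallel control.
3. Image several hundred nuclei in each and calculate the percentage of cells positive for somatostatin only. This is the number that matters most. Resolve clusters carefully, as adjacent δ and β cells can merge into one apparently bihormonal cell.
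4. Should both preparations be blank for somatostatin, validate the staining on macaque pancreas. Should the cells be easy to find initially but uncommon after selection, continue with your insulin check.
5. Should they remain frequent enough to produce peaks, report that frequency with the libraries and call them β-enriched. Staining only reveals the cells, so their chromatin will still be sequenced.
6. In that event, where a conclusion rests on a particular gene being active in β cells, co-stain its protein with insulin and with somatostatin. Strong labelling of β cells with almost none in δ cells weighs against a δ origin for that protein, though it does not assign the nearby peak.
7. Count again for each additional animal's line and after any protocol revision.

Run steps 1 to 3 on a pilot differentiation, and make the libraries once you have the δ percentage.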